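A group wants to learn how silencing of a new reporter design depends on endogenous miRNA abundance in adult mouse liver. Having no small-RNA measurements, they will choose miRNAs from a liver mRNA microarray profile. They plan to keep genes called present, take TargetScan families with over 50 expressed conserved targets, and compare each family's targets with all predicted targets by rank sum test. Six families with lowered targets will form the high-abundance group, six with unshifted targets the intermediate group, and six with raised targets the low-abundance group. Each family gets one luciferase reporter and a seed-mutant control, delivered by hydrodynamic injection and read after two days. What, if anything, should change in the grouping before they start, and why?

The array measures messenger RNAs, and the rank sum test asks whether one family's predicted targets sit lower or higher than predicted targets generally. To turn that into three abundance classes, each outcome would have to correspond to a different amount of miRNA, so let us follow each through.

An abundant miRNA destabilizes its targets, and genes highly expressed in a tissue tend to avoid sites for its dominant miRNAs. Both effects push target ranks down, making lowered targets a reasonable clue to high abundance.

Now imagine a miRNA that is entirely absent. It represses nothing, so its targets should look roughly ordinary. It lands in the proposed intermediate group, alongside miRNAs whose effects are too weak to detect.

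What, then, raises targets? Escaping repression could lift them slightly against a background containing repressed genes, but that applies to nearly every inactive family. A distinct upward shift more plausibly reflects which genes carry the sites, including their functions, UTR lengths and base composition. It gives little reason to rank those miRNAs below the unshifted ones.

Other concerns matter less. Requiring over 50 targets limits noise from individual wrong predictions. Keeping only present genes loses some strongly repressed targets, but mainly costs sensitivity. Injection variability affects precision, and seed mutants control for the reporter backbone, but neither bears on whether the labels are right. Nor can the reporters validate those labels, since their dependence on abundance is the very thing being tested.

I would merge the unshifted and raised families into one group labeled as having no detected activity, and compare it with the lowered families, labeled as probably active. Before cloning, they should measure the chosen families by calibrated miRNA qPCR in matching liver, and base any abundance claim on those values. I am confident the intermediate versus low distinction is unsupported, though only moderately sure all six lowered families will prove abundant.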